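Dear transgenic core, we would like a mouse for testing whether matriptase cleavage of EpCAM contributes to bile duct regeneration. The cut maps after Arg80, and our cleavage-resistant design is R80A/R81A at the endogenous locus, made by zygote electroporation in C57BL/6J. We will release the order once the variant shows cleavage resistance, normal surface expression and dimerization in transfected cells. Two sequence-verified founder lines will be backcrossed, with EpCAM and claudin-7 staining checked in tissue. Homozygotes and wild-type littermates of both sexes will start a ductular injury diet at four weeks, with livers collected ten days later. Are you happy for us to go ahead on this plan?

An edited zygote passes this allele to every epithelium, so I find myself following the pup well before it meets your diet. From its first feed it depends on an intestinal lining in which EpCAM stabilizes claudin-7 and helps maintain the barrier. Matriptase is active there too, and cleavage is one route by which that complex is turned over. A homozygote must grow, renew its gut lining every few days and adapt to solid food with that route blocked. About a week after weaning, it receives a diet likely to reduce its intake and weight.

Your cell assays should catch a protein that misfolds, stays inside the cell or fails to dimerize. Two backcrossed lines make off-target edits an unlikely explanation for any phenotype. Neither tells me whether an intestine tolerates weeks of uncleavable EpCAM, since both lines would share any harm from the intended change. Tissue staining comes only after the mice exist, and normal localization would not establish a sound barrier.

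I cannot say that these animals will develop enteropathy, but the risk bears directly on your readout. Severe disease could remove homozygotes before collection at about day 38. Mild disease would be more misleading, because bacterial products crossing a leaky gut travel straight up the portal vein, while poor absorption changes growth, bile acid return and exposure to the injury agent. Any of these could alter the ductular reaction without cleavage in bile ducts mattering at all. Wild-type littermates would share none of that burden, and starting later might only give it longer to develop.

Does the design alter more than it must? Your cut maps after Arg80. Replacing Arg81 guards against cutting next door, but is also another chance to damage EpCAM, and I could not weigh those from the sequence. The answer is empirical: R80A/R81A homozygotes can resemble EpCAM nulls and mostly die before four weeks, despite normal expression, dimerization and claudin-7 staining. R80Q alone can block most cleavage and allow survival well past your collection day, though with a milder gut defect of its own. The evidence is narrow, and whether the double change damages the protein or blocks necessary cleavage more completely is unknown.

Please order R80Q instead, leaving Arg81 intact, once it passes your cell assays. Before the injury cohort, blot tissue for cleaved and intact EpCAM, since culture can hide residual cutting. Also follow the first untreated homozygotes and their littermates to day 38 for survival, growth and gut permeability. That will show whether they are fit for the diet, and how much intestinal disease must be allowed for in reading the livers.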